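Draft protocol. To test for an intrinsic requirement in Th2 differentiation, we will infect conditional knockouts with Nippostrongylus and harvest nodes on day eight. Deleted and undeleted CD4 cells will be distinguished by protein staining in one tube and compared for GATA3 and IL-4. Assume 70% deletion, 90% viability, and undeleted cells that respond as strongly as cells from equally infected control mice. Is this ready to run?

Comments. Staining variation between samples is no concern, since both populations share a tube.

The reference cells are, however, a minority in a response driven by its own product. Such a minority can fail when the majority does, in Th2 responses probably through lack of IL-4. An intrinsic defect is then concealed, and it takes mixed chimeras to expose it. But that concealment requires impaired reference cells, and yours match those of control animals. They evidently receive enough signal, which makes them valid controls. Proceed as drafted.

1. Infect and harvest on the stated schedule.
2. Gate live single CD4+ T cells and divide them by the targeted protein.
3. Compare GATA3+ IL-4+ frequencies with a paired test.
4. Read a deficit in the deleted cells as an intrinsic defect.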